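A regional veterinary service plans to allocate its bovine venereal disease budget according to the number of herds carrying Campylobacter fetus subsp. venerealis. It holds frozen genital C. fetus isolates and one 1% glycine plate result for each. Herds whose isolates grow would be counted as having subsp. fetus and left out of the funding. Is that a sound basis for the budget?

No, because the true count equals the herds whose venerealis fails on the plate plus those whose venerealis grows. The plan assumes that the second term is zero, yet venerealis, including intermedius, can grow at 1%. The evidence is too thin to supply a correction factor, so the growers need retesting.

With biochemistry alone, check a glycine series against genotyped controls on the laboratory's own medium, trying growth above 1.1% as an unproven first criterion for fetus. Since these isolates are stored, type them genetically and base the budget on the confirmed count.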